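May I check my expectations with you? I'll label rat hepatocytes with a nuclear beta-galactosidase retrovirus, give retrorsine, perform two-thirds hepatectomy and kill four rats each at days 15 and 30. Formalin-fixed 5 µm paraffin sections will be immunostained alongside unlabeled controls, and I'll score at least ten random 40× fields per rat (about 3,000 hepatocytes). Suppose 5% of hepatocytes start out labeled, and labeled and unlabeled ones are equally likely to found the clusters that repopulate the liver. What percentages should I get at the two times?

Let me follow the label through. The provirus is integrated, so every descendant of a labeled founder inherits it. Retrorsine stops most hepatocytes from dividing, and the few that escape expand into clusters. If the label has no bearing on which cells do that, about 5% of founders will be labeled. With equal growth and continued expression, they will supply about 5% of the new cells, and the arrested hepatocytes around them are also 5% labeled. Changing the proportions of those two populations leaves the total where it was.

I do wonder about counting fields when clusters differ in size and merge as they grow. That would matter if you were counting clusters, because a fused patch could be scored as one positive cluster when it had several founders. But you are counting positive hepatocytes out of all hepatocytes in random fields, and merging changes neither number. For size to bias the estimate, labeled clones would have to be systematically larger or smaller than unlabeled ones, and nothing here suggests that.

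Clustering does add scatter. Three thousand independent cells would give a standard error of roughly 0.4 percentage points, but yours come in related patches, so the real error will be larger, especially at day 30. An individual rat could be several points off, depending on whether your fields hit a large positive clone. That can go in either direction, and averaging the four rats, with each rat treated as one replicate, will roughly halve it.

So you should get about 5% labeled hepatocytes at day 15 and about 5% at day 30, with the positive cells gathered into larger patches at the later time.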